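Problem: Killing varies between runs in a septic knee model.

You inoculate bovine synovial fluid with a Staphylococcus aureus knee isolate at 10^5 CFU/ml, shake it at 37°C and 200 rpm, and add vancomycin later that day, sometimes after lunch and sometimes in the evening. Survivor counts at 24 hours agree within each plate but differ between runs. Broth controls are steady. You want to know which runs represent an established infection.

Choose the aggregate size you want to model, and dose when the culture reaches it. Under these conditions, expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9 hours. Your afternoon and evening runs may therefore have tested different sizes. Both occur in infected joints, and they may respond differently to vancomycin.

Results are mixed across labs, and some setups clump within 1–2 hours, so pilot each isolate and fluid lot in your assay plate. Before, at and after 6 hours, inspect whole wells, then measure SYTO 9-stained aggregates by confocal microscopy.

For a microscopic target, dose when most cells lie in 5–30 µm aggregates and nothing is visible. If clumps have appeared, restart with a shorter incubation. For a visible target, wait until you see clumps. Never select the timing by poor killing, because that builds in the answer.

Count parallel wells at dosing and survivors 24 hours later, dispersing both with sonication and proteinase K. Test both sizes before making a general claim about vancomycin.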